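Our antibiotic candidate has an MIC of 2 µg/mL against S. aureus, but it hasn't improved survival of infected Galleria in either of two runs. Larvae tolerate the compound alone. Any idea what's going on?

My best bet is that too little active compound reaches the bacteria for long enough. An MIC is measured at a constant concentration in broth, whereas in a larva the drug can be bound, degraded or cleared. Check the arithmetic first: 10 µL at ten times your MIC delivers only 0.2 µg, or about 0.8 mg/kg in a 250 mg larva, which is below the MIC if evenly distributed. I'd try 5, 20 and 50 mg/kg, as solubility allows, with matching toxicity controls. Make sure it stays dissolved when diluted from the stock.

The next possibility is that the infection is too severe or treatment too late. If untreated larvae mostly die within 24 hours, even a good drug can fail. Titrate washed bacteria from about 10^5 to 10^7 CFU per larva, choose an inoculum killing roughly 80% by three days at 37°C, and treat within an hour through a different proleg.

The quickest way to separate these is to include vancomycin at 20 to 50 mg/kg, alongside infected vehicle and PBS-only controls, with 15 to 20 larvae per group. If vancomycin also fails, fix the model. If it rescues them, the problem lies with your compound or its dosing. Plate homogenates of extra larvae on mannitol salt agar at treatment and after 6 and 24 hours, since counts can reveal activity that survival misses. A fall followed by regrowth suggests short exposure, which repeat dosing may fix, or resistance, which retesting the colonies' MIC will reveal.

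If counts never differ from vehicle, suspect inactivation in haemolymph. Repeat the MIC against your infecting strain with 25 to 50% cell-free haemolymph, adding phenylthiourea to stop melanisation, or use serum as a rough substitute. A rise of fourfold or more points to binding or breakdown. In that case, if the highest tolerated dose still fails, I'd move to a less lipophilic or more stable analogue before using more larvae.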